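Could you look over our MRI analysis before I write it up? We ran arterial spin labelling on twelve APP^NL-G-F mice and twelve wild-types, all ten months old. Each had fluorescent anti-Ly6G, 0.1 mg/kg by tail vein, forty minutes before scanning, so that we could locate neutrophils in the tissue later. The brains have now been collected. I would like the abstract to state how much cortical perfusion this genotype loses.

What catches my eye is that the antibody went in before the scan. That amount spares neutrophils but can improve perfusion in this line, probably by making them less adhesive. Wild-types, with hardly any plugged capillaries, have little to gain. Your maps may therefore show a partly rescued phenotype despite uniform dosing. The evidence is slim and not consistent across groups, so test it on your scanner.

1. Scan fresh ten-month-old mice of both genotypes at baseline.
2. Inject your antibody dose or an isotype control, then rescan the same regions at forty minutes.
3. Estimate the fractional rises beyond control drift, a for the model and w for wild-types, and test the genotype-by-treatment interaction.
4. Convert your original fractional deficit d to an approximate untreated value, 1 − (1 − d)(1 + w)/(1 + a), carrying through each term's uncertainty.
5. Check that this agrees with the new animals' baseline gap.

If further scans are impossible, write "deficit after anti-Ly6G" in the abstract and explain that the untreated loss is probably larger.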